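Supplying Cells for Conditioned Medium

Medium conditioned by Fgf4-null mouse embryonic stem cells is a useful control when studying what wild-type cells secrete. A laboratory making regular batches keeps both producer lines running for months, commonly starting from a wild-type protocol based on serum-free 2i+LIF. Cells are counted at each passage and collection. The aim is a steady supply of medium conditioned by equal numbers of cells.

Expansion and collection call for different media. Although 2i already suppresses MEK, null cells may multiply very slowly after prolonged growth without serum, leaving too few producers. Expand them on fibronectin in 2i+LIF supplemented with 10% fetal bovine serum. At least one day before conditioning begins, wash them into serum-free medium, then replace it again to start the collection. This limits carryover of serum factors. Wild-type producers are best treated alike.

Because support for this practice comes from a single laboratory, follow the counts throughout production and set each line's splits from its own growth.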